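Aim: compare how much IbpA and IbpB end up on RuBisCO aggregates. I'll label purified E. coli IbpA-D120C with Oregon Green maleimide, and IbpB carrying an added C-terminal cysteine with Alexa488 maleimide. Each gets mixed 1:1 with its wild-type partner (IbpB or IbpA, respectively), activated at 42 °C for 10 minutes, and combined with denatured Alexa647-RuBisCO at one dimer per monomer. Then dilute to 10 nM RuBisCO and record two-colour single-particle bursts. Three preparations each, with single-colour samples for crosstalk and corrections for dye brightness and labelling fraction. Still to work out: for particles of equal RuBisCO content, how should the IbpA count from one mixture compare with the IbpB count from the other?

The counts should be roughly equal for particles with the same RuBisCO content. IbpA and IbpB readily co-assemble and favour heterodimers, so a 1:1 mixture should deliver similar numbers of each. Both mixtures are essentially the same reaction with a different partner made visible, and the brightness and labelling corrections put them on one scale.

Could the engineered cysteines and their dyes change the loading? To skew the comparison much, one would have to disrupt partner pairing or substrate binding. Each is a single-site modification, the maleimide caps the thiol against disulfide formation, and half the chaperone in either mixture is wild type. A modest loss of activity would also tend to affect the heterodimer as a whole and shift particle sizes, which comparing at equal RuBisCO content partly allows for. Nothing here points to a large, selective defect.

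I expect plots of IbpA and IbpB count against RuBisCO content to rise together and approximately overlap, with a ratio near one.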